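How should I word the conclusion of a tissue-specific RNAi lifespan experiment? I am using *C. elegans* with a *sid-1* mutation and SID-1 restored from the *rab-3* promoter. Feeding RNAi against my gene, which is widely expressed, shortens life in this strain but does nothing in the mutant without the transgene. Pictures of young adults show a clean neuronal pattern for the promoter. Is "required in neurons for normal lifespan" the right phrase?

**Best answer:** For now, write "required in cells expressing the transgene, which may include the aging intestine." Transgenes driven by *rab-3* can turn on in the gut from about adult day 5, and *rab-3p::sid-1* worms can respond to intestinal RNAi. Your pictures predate that change, and your control lacks the very transgene that would leak. The evidence covers few lines and has not tied leakage to a lifespan effect, so test your own strain.

1. Image a promoter reporter on days 1, 5 and 10, with age-matched nontransgenic worms for autofluorescence.
2. Feed *elt-2* (intestine), *bli-3* (hypodermis) and *unc-112* (muscle) RNAi to your strain, RNAi-competent worms and the unrescued mutant.
3. Most importantly, measure fluorescent reporter silencing inside and outside neurons in old adults, including unrescued ones. Developmental tests can miss a late leak.
4. Knock down your gene using intestinal *nhx-2p::rde-1* rescue. Similar shortening means the gut could explain your result, while no effect despite verified knockdown favors neurons.

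Name neurons alone once silencing proves confined to them throughout the relevant ages, or independent evidence excludes the alternatives.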